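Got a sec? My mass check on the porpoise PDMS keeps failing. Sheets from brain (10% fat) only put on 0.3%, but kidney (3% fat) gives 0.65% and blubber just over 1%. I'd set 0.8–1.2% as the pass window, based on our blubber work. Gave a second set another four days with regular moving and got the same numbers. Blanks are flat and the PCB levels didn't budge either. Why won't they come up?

They almost certainly won't come up because they're already at equilibrium. Four more days changed neither mass nor PCB levels, and your blanks are flat, so the fault lies with the pass window.

Lipid uptake by PDMS differs between tissues, often twofold or more, and doesn't follow their fat content. Brain can gain about half as much as kidney despite being fattier. The reason isn't settled, but silicone probably takes up storage fats such as triglycerides more readily than membrane lipids. Blubber is nearly all storage fat, kidney has a mixture, and brain lipid is largely phospholipid and cholesterol held in membranes.

Here's what I'd do with the next batch:

- Keep 0.8–1.2% for blubber only. Build separate ranges for brain and kidney from replicate sheets across several animals. Keep them loose, since gains vary widely, especially in brain, and some animals may reverse the order.
- Judge equilibrium from the PCBs, using two exposure times or two sheet thicknesses. Agreement within your analytical precision, including for the heaviest congeners, is the pass. Use mass mainly to flag poor wiping or weighing errors.
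- Base any correction for PCBs carried in absorbed fat on each sheet's measured gain, because a blubber factor would overcorrect the others. Divide the uncorrected silicone concentration by (1 + fK), where f is the fractional gain and K is the congener's lipid/PDMS partition coefficient (23 is a rough fallback).
- Use a microbalance, and weigh sheets together if the gain is hard to resolve, since 0.3% of 100 mg is only 0.3 mg.

The one thing a plateau doesn't exclude is depletion of a small sample. Multiply your silicone mass by the PCB concentration in it, and check that this is below about 5% of the amount in the tissue portion. If it's higher, use more tissue or less silicone. Otherwise, keep both sets as valid results.

When you convert to lipid-based concentrations, remember that the usual partition coefficients describe storage fat. Brain values may therefore exceed those from exhaustive extraction normalised to total lipid, and corrected concentrations in the silicone itself are the cleanest way to compare tissues.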